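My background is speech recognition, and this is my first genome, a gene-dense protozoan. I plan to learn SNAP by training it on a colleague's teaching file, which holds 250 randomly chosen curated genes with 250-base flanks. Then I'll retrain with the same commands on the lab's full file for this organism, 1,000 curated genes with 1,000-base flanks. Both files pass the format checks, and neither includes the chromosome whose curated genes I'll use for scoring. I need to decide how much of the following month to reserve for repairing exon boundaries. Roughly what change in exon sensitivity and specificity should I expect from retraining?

Four times as many genes would ordinarily buy a modest improvement, mostly through better estimates of splice sites and coding composition. Your held-out chromosome makes leakage a small concern, and both files are curated and from the same organism. But the flanks also grow fourfold, so I need to consider what SNAP does with those bases.

Annotated exons train its coding model, introns train its intron model, and the flanks supply its intergenic model. In a gene-dense protozoan, 250 bases beyond a gene may be mostly true intergenic DNA, whereas 1,000 will often run into a neighbour. If each record annotates only its central gene, that neighbour's coding sequence is learned as background, and no format check will object. It is like training your silence model on clips containing speech. Since exons must outscore background during decoding, real ones become easier to truncate or miss, and more examples won't remove that bias.

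If neighbours are annotated, this contamination is much smaller, but a curated collection is unlikely to cover them all. Identical commands don't protect you either. The usual fathom setting of 1,000 can take only the 250 bases available in the teaching file, but will admit the whole flank from the full file.

So I would budget for no gain from retraining as planned, and I think a fall in exon sensitivity is more likely than a rise, possibly by many points. Specificity is less predictable, since dropping weak calls can offset misplaced boundaries. I'm fairly sure of the mechanism, but its size depends on your gene spacing.

Train on the 1,000 genes with flanks trimmed to 250 bases, where I'd expect anything from no change to a few points of improvement in both measures. Until you have scored that model, reserve the full repair time implied by the teaching model's errors.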